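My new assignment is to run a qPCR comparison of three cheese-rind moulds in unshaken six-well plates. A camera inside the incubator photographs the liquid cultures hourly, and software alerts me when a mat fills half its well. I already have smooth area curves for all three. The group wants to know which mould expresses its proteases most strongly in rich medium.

The camera cannot see food. A mat covering one fifth of a well may have consumed half the free amino acids, and it will keep gaining mass after they vanish. That figure comes from other organisms, so I must calibrate these wells.

I will assay filtered, deproteinized broth across 10–80% coverage, dividing each amino acid concentration by an uninoculated well's value. Then I will reset each mould's alert to leave about half or more. Every harvested well gets assayed, and only those with similar, adequate amounts go to qPCR.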